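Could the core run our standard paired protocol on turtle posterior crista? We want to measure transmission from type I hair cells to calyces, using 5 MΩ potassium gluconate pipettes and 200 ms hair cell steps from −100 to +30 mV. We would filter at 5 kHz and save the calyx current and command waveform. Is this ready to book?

Your plan saves the command and the response, but no evidence of the cell between them. An electrode that loses its seal keeps delivering commands, and can drive its contents onto a neighbouring membrane.

In young mouse cristae, this produces graded, fast-plus-slow calyx currents, probably through K+ ejection. I suspect that your gluconate pipette could do likewise in turtle, and you would count failed pairs as transmitting.

Before booking, add the unsubtracted hair cell current to every saved sweep. Give each block ±10 mV hair cell steps around −100 mV and a +10 mV calyx step. Keep blocks only if the hair cell retains capacity transients, voltage-dependent activation and tails. Also flag symmetric calyx jumps at onset and offset, or an evoked time constant within about 10% of the calyx's own. Those warning signs come from mouse, so let the hair cell record decide doubtful cases.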